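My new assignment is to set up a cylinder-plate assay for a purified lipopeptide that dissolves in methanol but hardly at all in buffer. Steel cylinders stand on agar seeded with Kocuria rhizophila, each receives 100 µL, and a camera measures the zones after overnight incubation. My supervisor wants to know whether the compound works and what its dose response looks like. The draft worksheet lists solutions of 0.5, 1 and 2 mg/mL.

I should spread the doses over several orders of magnitude and look for an upper limit of activity as well as a lower one. The worksheet covers only 50 to 200 µg per cylinder. That feels safe, since a saturated solution ought to keep feeding the agar. Yet a hydrophobic peptide can give its largest zone at a low dose and none at ten times as much, so all three solutions could miss real activity.

I'll load 0.05, 0.5, 5, 50 and 200 µg in equal volumes, note each concentration and include a solvent cylinder. I'll leave room around every position, because a middle dose may clear the most agar. Then I'll fill in doubling steps on either side of the best dose, especially where inhibition gives out. Any heavy load that reads blank gets repeated next to an active dilution from the same vial.

My report will show every reading and identify the peak and both ends. The evidence for such declines is narrow and comes from wells, with no known cause. If my zones grow steadily, I'll use the ordinary fit of squared zone width against log dose within that range.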